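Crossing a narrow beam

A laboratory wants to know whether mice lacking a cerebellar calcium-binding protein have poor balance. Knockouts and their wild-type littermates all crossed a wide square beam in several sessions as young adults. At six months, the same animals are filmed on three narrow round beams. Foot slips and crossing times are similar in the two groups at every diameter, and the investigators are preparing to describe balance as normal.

That description goes beyond the data. Crossing reflects learned skill as well as balance, and a few sessions, even on another beam, may let impaired mice catch up. Identical schedules offer no protection, because knockouts may gain more from practice.

Test littermates that have never crossed a beam. Failing that, give the existing mice a difficult, unfamiliar task, such as an irregular ladder, and repeat the beams that week. A deficit confined to naive mice or the new task suggests compensation. Meanwhile, report no detectable difference in beam-experienced mice, adding that a compensated deficit remains possible.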